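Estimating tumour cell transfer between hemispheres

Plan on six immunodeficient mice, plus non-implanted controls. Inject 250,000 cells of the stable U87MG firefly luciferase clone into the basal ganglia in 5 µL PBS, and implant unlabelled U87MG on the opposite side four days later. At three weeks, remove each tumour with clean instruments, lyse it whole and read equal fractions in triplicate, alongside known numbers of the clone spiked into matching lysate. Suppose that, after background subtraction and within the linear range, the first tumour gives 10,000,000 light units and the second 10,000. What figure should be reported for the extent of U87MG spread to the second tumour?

The label could in principle change behaviour through its integration site, clonal selection or immune recognition. However, immunodeficient hosts largely remove the last concern, and luciferase receives no luciferin during growth in this design. There is little reason to expect it to create spread or shift it by an order of magnitude, although the result strictly describes this clone.

Tissue lysate can absorb light and inhibit the enzyme, but the matched spikes correct for that. Handling matters because just one part in a thousand of the first tumour would reproduce the second signal. Clean instruments and separate lysis make such carryover unlikely, and keeping bright wells away from dim ones avoids optical crosstalk.

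Since both tumours were lysed whole and equal fractions read, the ratio is 10,000 divided by 10,000,000. The figure to report is about 0.1%, or roughly one labelled cell in the second tumour for every thousand in the first, assuming similar spike responses in both lysates. The standard curve and fraction read give absolute cell equivalents. This measures labelled burden at three weeks, including descendants of cells that arrived earlier, so it should not be described as a migration rate.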